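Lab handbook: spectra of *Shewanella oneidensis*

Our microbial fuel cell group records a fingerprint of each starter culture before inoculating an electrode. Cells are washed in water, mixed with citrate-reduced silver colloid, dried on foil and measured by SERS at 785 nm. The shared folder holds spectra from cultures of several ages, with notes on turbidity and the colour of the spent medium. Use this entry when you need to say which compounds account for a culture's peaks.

1. **Run flavin standards alongside nucleobases on your colloid.** This organism secretes flavins. Drying appears to release cell contents, so washing does not justify assuming a purine spectrum. The evidence comes from a *Pseudomonas* pigment, so treat flavins as candidates to test.
2. **Sample early exponential, late exponential and stationary cultures from a fixed inoculum.** A metabolite may dominate briefly while its level in the medium keeps rising, so colour cannot guide you.
3. **Adjust to optical density 0.3 and confirm by plating.** Compounds compete for silver, and normalisation cannot undo that.
4. **Wash cells from 1 mL three times, add 80 µL of colloid and dry 10 µL drops for 90–180 minutes.** Average many ring positions, because deposits are uneven.
5. **Measure colloid, medium, filtered final wash and supernatant from an undried mixture.** Bands found only with dried cells support release during drying.
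6. **Match whole patterns in triplicate on three days.** Assign each growth phase separately, then fix a reproducible harvest time.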